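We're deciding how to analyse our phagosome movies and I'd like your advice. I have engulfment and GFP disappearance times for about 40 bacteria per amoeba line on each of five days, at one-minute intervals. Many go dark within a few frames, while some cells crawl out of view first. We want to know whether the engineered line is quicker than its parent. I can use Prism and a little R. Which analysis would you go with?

I'd use Kaplan-Meier survival curves, then compare the lines with day as the replicate. That handles the cells that crawl away and avoids treating 200 bacteria as independent experiments. You can do it all in Prism.

For each bacterium, enter the time from engulfment to GFP loss, coded 1. If the cell leaves or the movie ends first, enter the time from engulfment to the last frame in which you saw it, coded 0 for censored. Keep these, because dropping them preferentially removes long survivors. Get the median for each line on each day, take logs, and run a two-tailed paired t-test on the five pairs, assuming the lines were filmed on the same days. Back-transform the mean difference and its 95% confidence interval to give a ratio of engineered to parent, where below 1 means quicker. Avoid the Wilcoxon test, which cannot reach two-sided significance with five pairs.

The catch is that medians of only a few frames are coarse. If yours keep landing on the same values, or a curve never falls to 50%, use restricted mean survival time instead. This is the area under each curve up to a common cutoff, say 20 minutes, fixed before comparing lines and within the follow-up of every curve. The R package survRM2 calculates it, and the daily values go into the same paired test.

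A mixed-effects Cox model (coxme in R) is better if you need to account for covariates or several bacteria per amoeba. Let the line effect vary by day, and keep the default Efron handling of ties. A pooled log-rank test will tend to overstate your certainty.

Check how many tracks are censored in each line, since the analysis assumes that leaving is unrelated to killing speed. For the figure, show the curves beside the five paired values. Next time, film every 20 to 30 seconds if bleaching allows, and score the movies blind.

If the parent already takes only a few minutes, there is little room to be quicker, so finding no difference is inconclusive. In that case, if these are Dictyostelium, try harvesting both lines at a matched, higher density (2 to 5 million cells/ml), which can slow killing enough to reveal a gain. This may not hold for every strain, so test the parent first, aiming for a median of 15 to 20 minutes with normal uptake.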